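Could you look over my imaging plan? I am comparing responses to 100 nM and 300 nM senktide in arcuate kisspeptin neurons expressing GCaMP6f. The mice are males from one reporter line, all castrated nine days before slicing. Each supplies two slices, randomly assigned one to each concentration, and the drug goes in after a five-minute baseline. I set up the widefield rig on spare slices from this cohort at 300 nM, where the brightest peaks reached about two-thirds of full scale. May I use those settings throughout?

Yes, keep one set of settings. Separate illumination becomes a consideration when intact and gonadectomized animals are compared, because these neurons can rest severalfold brighter after gonadectomy. Light chosen for intact tissue can then push stimulated cells past the camera's limit.

Your mice are all castrated and studied at the same interval, so there is no hormonal difference between your groups. You also chose the settings in that same kind of tissue with your stronger stimulus.

Go ahead with fixed power, exposure and gain. Alternate which concentration you run first, so that time since slicing does not favor either one. Outline the cells, subtract background, and take F0 from event-free frames before the drug arrives. Calculate ΔF/F0 = (F − F0)/F0, then measure the peak and the area under the curve over the same window in every recording. Give the raw movies your usual check for drift, bleaching and clipped pixels.

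Finally, average the cells within each slice and compare the two concentrations as paired measurements within each mouse.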